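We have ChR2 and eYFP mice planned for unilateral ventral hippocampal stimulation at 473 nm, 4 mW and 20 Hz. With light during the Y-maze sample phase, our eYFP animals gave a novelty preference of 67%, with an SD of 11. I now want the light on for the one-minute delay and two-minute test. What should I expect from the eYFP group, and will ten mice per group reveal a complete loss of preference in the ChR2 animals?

Plan for eYFP mice at roughly 50–55%, which would make ten per group far too few. Light spanning the delay and test can eliminate preference without any opsin, even when identical sample-phase light does no harm. Low power is no guarantee, since the suspected cause is seeing the flashes. This forecast rests on little evidence, so verify it before committing the cohort.

Cover the ferrule and connector, and habituate the mice to pulses away from the maze, without assuming that this solves the problem. Then pilot separate tethered eYFP groups with the laser off, on during sampling, and on during delay plus test.

If that last group clearly exceeds chance, use its values in n ≈ 16 × SD²/(mean − 50)². This gives the number per group for detecting complete abolition with 80% power at a two-sided 5% level. With your SD, a mean of 55% requires about 78.

If it hovers near 50%, consider rewarded T-maze alternation, accepting that it measures something slightly different. In the final dataset, check eYFP mice against chance first, because two groups at chance say nothing about retrieval.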